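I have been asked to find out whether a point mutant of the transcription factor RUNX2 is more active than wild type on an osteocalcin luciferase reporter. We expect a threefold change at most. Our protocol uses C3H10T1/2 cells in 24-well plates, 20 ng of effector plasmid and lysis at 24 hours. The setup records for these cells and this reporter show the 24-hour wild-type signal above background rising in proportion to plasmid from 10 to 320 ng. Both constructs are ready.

Before booking the luminometer, I should ask whether a stronger variant would have room to show itself. Two overexpressed activators can both drive a reporter to its ceiling within a day, and then they look alike whatever their potency. If that were plausible here, I would lyse at around 9 hours or use less effector.

The setup records settle it. In the same cells, with the same reporter and harvest time, the response is still proportional at sixteen times our dose. A mutant three times as potent would behave like about 60 ng of wild type, comfortably inside that range. Harvesting earlier would only cost me signal.

I will follow the protocol as written, with 20 ng of each effector, a neutral plasmid control, equal reporter and total DNA, and lysis at 24 hours. I will divide each variant's signal by the control's, then divide mutant induction by wild-type induction. Parallel wells will go to an immunoblot to check equal abundance, and I will report the ratio with its dose and time.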